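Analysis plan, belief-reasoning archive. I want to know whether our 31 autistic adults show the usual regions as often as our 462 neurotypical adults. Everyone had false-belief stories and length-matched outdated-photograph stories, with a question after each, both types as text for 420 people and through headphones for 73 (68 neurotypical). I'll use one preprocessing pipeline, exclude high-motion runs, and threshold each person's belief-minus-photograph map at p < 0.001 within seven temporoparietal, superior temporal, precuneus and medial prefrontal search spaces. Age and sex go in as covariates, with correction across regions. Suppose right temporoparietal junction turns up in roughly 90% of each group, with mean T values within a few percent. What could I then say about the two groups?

A participant in the scanner reads or hears a story, tracks what a character believes, and answers a question. Listening adds auditory activity and competition from scanner noise, but these accompany the photograph stories too and largely subtract out. The belief reasoning is required either way. Some modality effect could remain, particularly in superior temporal cortex, but it would have to fall unevenly on the groups to distort the comparison. Headphones were used by 5 of 31 autistic adults (16%) and 68 of 462 neurotypical adults (15%), so even a large shared effect would barely shift the difference.

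Precision is the more relevant limit. About 28 detections among 31 people gives a rough 95% interval of 75% to 97%, which excludes widespread absence but allows a modest shortfall.

The supported conclusion is that, among participants with usable scans, right temporoparietal junction is detected about as often in autistic as in neurotypical adults, with similar strength on this measure. Pooling the two formats is reasonable. The result should be reported with its interval as showing no large group difference in this region on an explicit belief task. The other six regions need their own results, and identical everyday social reasoning does not follow.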